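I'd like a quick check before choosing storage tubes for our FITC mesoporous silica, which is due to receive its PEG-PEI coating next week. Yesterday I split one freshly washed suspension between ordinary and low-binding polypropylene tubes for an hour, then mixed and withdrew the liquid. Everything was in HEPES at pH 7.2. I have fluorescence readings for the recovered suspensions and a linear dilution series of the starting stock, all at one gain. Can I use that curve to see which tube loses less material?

Go ahead with your single curve. Calculate each concentration as (signal − blank)/slope, divide by the starting concentration, and choose the tube with the better recovery across replicates.

A shared curve becomes misleading when some particles carry PEG-PEI and others do not, since that layer can dim the embedded fluorescein severalfold or more. Yours have not met the polymer yet. Samples and standards are the same material in the same buffer, so a lower reading can be taken as less material recovered. You do not need to dissolve them first.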